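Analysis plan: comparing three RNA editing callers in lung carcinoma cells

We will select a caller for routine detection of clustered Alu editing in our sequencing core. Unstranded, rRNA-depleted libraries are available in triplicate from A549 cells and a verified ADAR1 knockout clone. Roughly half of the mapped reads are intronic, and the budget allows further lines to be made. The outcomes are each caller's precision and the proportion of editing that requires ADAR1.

Negative reference. We will add an ADAR1/ADAR2 double knockout. ADAR2 alone can support almost half of clustered editing, so scoring against the existing clone would count real calls as errors and penalize the most sensitive caller.

Discovery. In pooled wild-type reads, we will merge same-type mismatch regions within 100 nucleotides and require five sites. A-to-G and T-to-C are candidates. Identically processed C-to-T and G-to-A will guide tuning and should make up only a few percent of retained clusters. Isolated sites need separate evaluation.

Scoring. We will recount E = G/(A+G) in all genotypes, excluding poorly covered regions. Clusters are true when 1 − E(double)/E(WT) ≥ 0.85, false when essentially unchanged, and otherwise ambiguous. Precision will be bounded by counting ambiguous clusters each way.

Attribution. The single knockout will supply only the ADAR1-dependent share, [E(WT) − E(single)]/[E(WT) − E(double)], for introns and UTRs separately. The remainder is what ADAR2 sustains alone, which may differ from its normal contribution.

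Verification. Because published residuals are inconsistent, we will also call each knockout independently. Any excess of candidates over controls measures surviving editing and should disappear in the double knockout.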